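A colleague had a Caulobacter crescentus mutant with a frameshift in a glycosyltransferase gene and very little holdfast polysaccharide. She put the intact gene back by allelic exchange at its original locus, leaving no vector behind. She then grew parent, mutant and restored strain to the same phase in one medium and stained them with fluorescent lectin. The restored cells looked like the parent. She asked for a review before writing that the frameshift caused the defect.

The usual approach judges rescue under one growth condition, and its flaw is that this condition may supply the wrong amount of enzyme. That matters with a multicopy, inducible vector such as pBAD18. Background expression can be sufficient there, while full induction can depress polysaccharide until a correct gene appears useless. Such a construct calls for treating the uninduced culture as a real test and checking whether induction also harms the wild type.

Her gene, however, is back at its original locus, with its normal copy number and regulation. She has no inducer to adjust and no extra copies to overproduce the enzyme. Her three strains in one medium are the right comparison.

She should finish as planned by confirming the repair by sequencing and quantifying lectin signal per cell in independent cultures. Percent recovery is 100 × (restored − mutant)/(parent − mutant). Consistent recovery to about the parental level supports her statement that the frameshift caused the defect, and no expression series is needed.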